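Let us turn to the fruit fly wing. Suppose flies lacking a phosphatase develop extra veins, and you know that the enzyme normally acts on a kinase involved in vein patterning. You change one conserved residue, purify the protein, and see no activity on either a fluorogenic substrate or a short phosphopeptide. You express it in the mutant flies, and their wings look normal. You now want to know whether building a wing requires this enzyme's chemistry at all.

You cannot say until you offer it the kinase. A mutant can fail on artificial substrates yet still work on its protein partner, although we don't know how often. So give it a long incubation with phosphorylated kinase, alongside a wild-type control. Divide the phosphorylated-to-total kinase ratio by that ratio without enzyme. Unless the answer stays near one, choose another catalytic mutant and test again. Only when a mutant passes, restores the wing, and leaves the kinase hyperphosphorylated in the fly should you argue for a noncatalytic role.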